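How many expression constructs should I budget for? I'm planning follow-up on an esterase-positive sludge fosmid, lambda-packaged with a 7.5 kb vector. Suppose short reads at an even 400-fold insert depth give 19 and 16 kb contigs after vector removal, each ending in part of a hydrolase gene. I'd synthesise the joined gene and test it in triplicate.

Thin sequencing is most people's first thought, but that depth makes it unlikely. Look instead at the assumption that one colony means one unit. Things that are attached get counted once and have their contents pooled. Candida yeast lacking a wall-cutting enzyme stay joined in broth, so several cells score as one. If your clone similarly holds two DNA fragments, you could pay for a hybrid gene that never existed.

Two contigs can be separate inserts alternating with two complete backbones, which short reads collapse and vector removal hides. A normal 35 kb insert total still fits, at 50 kb overall. Before budgeting, restreak, obtain long reads spanning each backbone and both unique flanks, and confirm by digestion. If vector separates the inserts, treat those gene ends as possibly truncated by cloning, and budget one subclone per insert to find the activity.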